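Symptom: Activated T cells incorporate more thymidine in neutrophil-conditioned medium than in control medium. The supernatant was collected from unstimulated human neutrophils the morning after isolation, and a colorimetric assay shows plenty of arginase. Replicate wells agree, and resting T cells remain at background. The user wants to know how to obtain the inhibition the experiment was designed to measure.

The likely cause is an early harvest. Neutrophils shed a small stimulatory factor within minutes, but arginase takes roughly 48 to 72 hours of conditioning to override it, even when assayed activity is high. Collect at 30 minutes and 24, 48 and 72 hours from 2.5 million cells/ml, with and without 1 mM nor-NOHA throughout to block arginase. Measure remaining arginine and compare proliferation with the same donor's activated control. Expect early enhancement, then suppression only in the uninhibited arm. The timing is not firmly established, so let your series determine the harvest.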